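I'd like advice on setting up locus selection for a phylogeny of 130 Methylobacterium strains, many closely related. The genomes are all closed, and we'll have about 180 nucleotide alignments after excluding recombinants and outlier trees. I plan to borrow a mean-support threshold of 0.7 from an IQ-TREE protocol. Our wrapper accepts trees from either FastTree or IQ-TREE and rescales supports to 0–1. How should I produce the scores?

Fragmented assemblies would be most people's first concern, but closed genomes dispose of that. What catches my eye is a single threshold waiting for input from either of two methods. Rescaling makes their ranges match, but it doesn't make equal numbers represent equal evidence.

With many close relatives, FastTree's supports come out substantially above IQ-TREE's, probably because a fixed model describes the data less well. Your wrapper would accept both without complaint, keeping perhaps 90 loci from IQ-TREE and over 160 from FastTree. In the second case you'd be calling dozens of loci informative merely because of the software.

Generate the scores with IQ-TREE, since 0.7 barely filters FastTree output. Use `-m MFP -fast -alrt 1000 -T 1`, one alignment per core, and confirm that the wrapper counts zeros in its averages. Should computing limits force you onto FastTree, run it in double precision with `-nt -gtr -gamma` and give it its own threshold. A sensible but untested way is to score about 50 representative loci both ways and find the value that best matches IQ-TREE's choices. Expect it to exceed 0.7, and verify it on separate loci.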